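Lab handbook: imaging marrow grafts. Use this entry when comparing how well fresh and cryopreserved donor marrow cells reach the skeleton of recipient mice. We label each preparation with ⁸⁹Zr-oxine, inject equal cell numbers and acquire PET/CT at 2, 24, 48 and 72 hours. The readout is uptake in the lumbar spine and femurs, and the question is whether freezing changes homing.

Zirconium freed by cell death accumulates in bone, so a more fragile graft can appear to home better. Killed-cell controls demonstrate this without curing it.

1. Inject deferoxamine, 50 mg/kg intramuscularly, 30 minutes ahead of the graft, so that freed metal is excreted before it settles. For ⁶⁸Ga grafts, gavage deferiprone at 26 mg/kg, which clears gallium better.
2. Repeat three times daily until imaging ends, because cells keep leaking. Obtain approval for these injections and alternate legs.
3. Leave some recipients of each preparation unchelated. The difference estimates removable signal, while genuine homing should persist under treatment.
4. Test both preparations for label retention in drug and buffer, with a detergent-lysed control. Living cells seem unaffected, but evidence covers only brief exposure, so include longer incubations.
5. Image free ⁸⁹Zr with and without drug, because some background survives.
6. Separate marrow from bone for counting, since PET blurs them together.

Compare the grafts using treated animals. Remaining activity may include debris, and this approach may be unsuitable if iron depletion affects your graft.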